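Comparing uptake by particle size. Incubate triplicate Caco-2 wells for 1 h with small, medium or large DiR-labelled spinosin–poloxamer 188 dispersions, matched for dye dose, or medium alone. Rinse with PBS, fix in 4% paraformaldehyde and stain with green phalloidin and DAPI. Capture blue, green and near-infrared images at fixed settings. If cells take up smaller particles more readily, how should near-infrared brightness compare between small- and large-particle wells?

With dye dose and imaging settings matched, brightness should follow the amount of DiR that the cells retain. Background from cells, fixative or stains could add to it, but these fluoresce mainly in the blue and green, whereas DiR is excited near 750 nm and emits near 780 nm. Background there should be small and similar across wells, and your medium-only wells will measure it. It would have to rival the DiR signal to obscure the ranking, which is unlikely.

Particles stuck to the cell surface, or dye transferred to membranes, could also contribute. Rinsing removes loose material, and DiR's very low water solubility limits transfer through the medium in an hour. To reverse the result, these contributions would have to favour large particles enough to outweigh the uptake difference, which is unlikely unless that dispersion settles or aggregates appreciably. Optical sections against the phalloidin outline can show whether the signal is internal.

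If smaller particles are taken up more readily, the small-particle wells should be brighter in the near-infrared than the large-particle wells, with the intermediate size probably between them and untreated wells nearly dark. Compare background-subtracted intensity per cell, using DAPI for the count.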